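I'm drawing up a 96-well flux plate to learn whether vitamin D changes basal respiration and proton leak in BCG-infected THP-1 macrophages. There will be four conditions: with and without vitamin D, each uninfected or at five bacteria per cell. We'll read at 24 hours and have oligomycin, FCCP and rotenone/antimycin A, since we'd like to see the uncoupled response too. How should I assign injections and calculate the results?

Start with where the background will come from. It can only be read once respiration has been blocked, so it carries the history of everything added before. If one of those additions raises it, subtracting it from earlier measurements removes too much.

In heavily infected macrophages, that addition can be FCCP. Oxygen consumption after FCCP and then rotenone/antimycin A can climb past baseline, probably through an oxidative burst. Giving every well the full series could therefore produce negative basal respiration and leak. If vitamin D altered that rise, you might also mistake the change for a mitochondrial effect.

Take the background for those two parameters from wells that never get FCCP. Allow twelve wells per condition, 48 altogether. Six get oligomycin, FCCP and rotenone/antimycin A, while six get oligomycin, vehicle and rotenone/antimycin A at the same times. After normalizing, average the final minima of the vehicle wells to obtain four backgrounds, one per condition. Subtract the appropriate one from the last baseline rate to get basal respiration, and from the lowest rate after oligomycin to get leak.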